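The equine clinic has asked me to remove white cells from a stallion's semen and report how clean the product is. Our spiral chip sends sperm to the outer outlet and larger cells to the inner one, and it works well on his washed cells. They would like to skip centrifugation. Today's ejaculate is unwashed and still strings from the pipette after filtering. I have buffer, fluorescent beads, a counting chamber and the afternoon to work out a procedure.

My instinct is to dilute heavily and run it once, but that stringiness matters. In viscous human semen, even at 50-fold dilution, leukocyte-sized beads can shift outward so that most leave with the sperm. The sperm focus normally, so I could get an excellent yield with hardly any purification.

The suspected cause is gel-like material that survives dilution, gathers at the inner wall and displaces large particles. A viscosity calculated from the dilution factor would miss it. Recirculation seems to break it up and discard it, so I should budget one or two passes for conditioning and rely on later ones for purification.

1. I will grade the liquid sample by its dripping thread. Up to 2 cm is low viscosity, 2-4 cm is intermediate and over 4 cm is high. Either upper grade means I should expect interference.
2. I will dilute about 50-fold, spiking a test portion with fluorescent 10-µm beads for leukocytes and 6-µm beads to trace sperm.
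3. I will check volumes. Each pass roughly halves the liquid, so 50 mL ends near 3 mL after four, and that must exceed our dead volume.
4. Keeping the flow rate optimized for washed cells, I will start with four passes, feeding back the outer output and discarding the inner.
5. After each pass I will count beads and sperm, and image the channel to see whether the large beads have returned to the inner wall.
6. I will calculate cumulative carryover as c1 × c2 × … × cn, where each c is the fraction of large beads retained in that pass. Reusing c1 throughout could make a workable process look hopeless.
7. I will stop at the clinic's purity target. If focusing never recovers, I will dilute further or prewash.

The evidence comes from one channel design, few human donors and surrogate beads, so I need to verify removal of real equine leukocytes. Motility and viability need separate checks, since the chip selects for neither.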